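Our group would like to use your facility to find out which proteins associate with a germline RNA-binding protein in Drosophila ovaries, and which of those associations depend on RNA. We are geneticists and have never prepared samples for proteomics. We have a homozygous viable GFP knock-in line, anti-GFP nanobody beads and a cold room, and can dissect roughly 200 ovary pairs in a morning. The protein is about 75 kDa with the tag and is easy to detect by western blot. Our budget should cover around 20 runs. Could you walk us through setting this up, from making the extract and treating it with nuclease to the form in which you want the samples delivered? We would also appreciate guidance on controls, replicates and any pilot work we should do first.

I'd use four independent replicates of four conditions: knock-in and GFP-only control, each with and without nuclease. That leaves four runs for pilots and repeats. Ideally, express the control GFP in the germline, although your untagged parental strain will do.

Fatten females on yeast for two days. Start with 100 ovary pairs per extract, dissected into cold PBS and snap-frozen. Homogenize in 500 µL of 50 mM Tris pH 7.5, 150 mM NaCl, 2 mM magnesium chloride, 0.5% NP-40 and EDTA-free protease inhibitors. Spin cold at 16,000 g for 15 minutes, avoid the lipid layer, and equalize protein concentrations.

Bind to 25 µL of bead slurry for an hour at 4°C, wash three times and split. Give one half RNase A (100 µg/mL) plus Benzonase (250 U/mL), and the other RNase inhibitor, for 30 minutes at room temperature. Wash twice, then three times without detergent, which interferes with mass spectrometry, changing tubes at the last wash.

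Drained beads, frozen and delivered on dry ice, suit on-bead digestion, but confirm this with us when booking. Wear gloves to limit keratin, and process controls alongside samples.

First, check by western that you capture most of the bait, and by RT-qPCR, if you know a target, that digestion removes bound RNA. Then send one knock-in and one control pilot before collecting everything.

Tightly packed particles may shield their RNA until salt loosens them. Before calling a key partner RNA-independent, retest it by western after RNase A digestion at 450 and 600 mM NaCl, each with a no-enzyme control.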